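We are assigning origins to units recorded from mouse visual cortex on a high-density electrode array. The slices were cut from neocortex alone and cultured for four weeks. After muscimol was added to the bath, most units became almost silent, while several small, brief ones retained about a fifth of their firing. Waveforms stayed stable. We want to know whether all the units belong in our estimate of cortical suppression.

Recorded firing is a sum: R = C + T, with cortical and thalamic contributions. In intact brains, muscimol can nearly erase C while leaving a fifth of T, so survivors warrant waveform inspection and thalamic silencing. Reports on that vary, so verify it when working in animals.

These cultures contain only neocortex, and severed thalamic fibers degenerated weeks ago. Hence T = 0 and R = C. Treat every well-isolated unit as cortical, including the partly suppressed ones, and calculate suppression as usual: 1 − (rate after ÷ rate before).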